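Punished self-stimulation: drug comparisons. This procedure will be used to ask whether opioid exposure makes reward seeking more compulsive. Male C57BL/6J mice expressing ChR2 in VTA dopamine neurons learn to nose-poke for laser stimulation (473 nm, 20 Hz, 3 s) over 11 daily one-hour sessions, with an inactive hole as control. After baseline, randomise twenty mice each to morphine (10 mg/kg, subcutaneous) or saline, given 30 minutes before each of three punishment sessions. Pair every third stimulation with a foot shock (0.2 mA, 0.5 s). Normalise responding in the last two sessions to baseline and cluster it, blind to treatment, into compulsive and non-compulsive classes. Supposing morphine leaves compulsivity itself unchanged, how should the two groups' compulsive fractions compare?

I start by asking what a punishment assay assumes. Persistence means compulsivity only if the shock is comparably aversive across groups, which is reasonable in animals with normal pain processing. Do these mice qualify?

They will differ somewhat in natural pain sensitivity, and that could move borderline animals between classes. But they are inbred, of one sex and randomised, so I expect that variation to fall about equally in both groups.

Morphine is another matter. At 10 mg/kg it is strongly analgesic in mice, and 30 minutes after injection it is near peak effect, which covers much of the session. It reduces the unpleasantness of pain as well, and 0.2 mA is a mild punisher to begin with. Two previous doses are unlikely to produce enough tolerance to remove this. The treated mice therefore face a weaker punishment, and neither a drug-free baseline nor blind clustering corrects for it. Morphine also makes this strain hyperactive, which could add or displace pokes. The inactive hole helps me detect that, but says nothing about analgesia.

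So I expect a larger fraction of the morphine group to be classed as compulsive, even with compulsivity unchanged. To answer the intended question, I would give morphine in a separate exposure period and test punishment after washout and acute withdrawal. I would also recheck unpunished responding and confirm similar flinch and vocalisation thresholds at that time, since prior opioids can leave hyperalgesia.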